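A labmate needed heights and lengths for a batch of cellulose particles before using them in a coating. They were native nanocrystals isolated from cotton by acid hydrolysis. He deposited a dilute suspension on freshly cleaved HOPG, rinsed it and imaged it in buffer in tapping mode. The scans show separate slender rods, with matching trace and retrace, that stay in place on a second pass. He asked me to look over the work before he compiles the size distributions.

Graphite is a concern when the sample consists of enzymatically synthesised, p-nitrophenyl-labelled cello-oligomer sheets of cellulose II. That material appears on graphite as soft, rounded, poorly tracked features of deceptively reasonable height, and it should be measured on mica. His particles are native nanocrystals from cotton, which graphite holds well, and his scans show stable rods. He can keep his preparation and analyse the images in the usual way.

1. He should confirm that the scanner calibration is current and note the probe type, buffer and imaging settings.
2. He should level each image with the particles masked out, so that the fit uses only bare support and does not lower the measured heights.
3. He should identify graphite step edges, which can resemble long, thin particles, and leave out rods that lie across them.
4. He should select isolated rods lying wholly within the frame, applying the same rule in every field and excluding bundles and crossings.
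5. He should take several cross-sections along each rod and average the peak heights above the neighbouring terrace, giving one height per particle.
6. He should measure length along the long axis. The tip broadens lateral dimensions, which matters much more for width than for length, so height is the better measure of how thick a rod is.
7. He should sample several well-separated areas, preferably on more than one deposit, and continue checking that trace and retrace agree and that scanning does not move the rods.
8. He should report both distributions with their centre, spread and particle count, stating that they describe isolated nanocrystals adsorbed on HOPG in buffer.

Nothing here calls for a different support or an added overnight drying step. His routine approach suits the material, and he can go ahead with the distributions.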